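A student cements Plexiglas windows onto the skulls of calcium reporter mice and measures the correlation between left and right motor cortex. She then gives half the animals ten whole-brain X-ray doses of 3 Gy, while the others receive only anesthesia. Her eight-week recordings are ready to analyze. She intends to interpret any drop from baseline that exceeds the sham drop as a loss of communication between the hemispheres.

**1. Could that drop occur with healthy neurons?**

Yes. The radiation may have degraded the window assembly, lowering the signal-to-noise ratio. For two regions with signal variance S and independent noise variance N, the observed correlation is the true correlation times S/(S + N). Her baselines and shams were all recorded through unexposed windows, so neither measures this effect.

**2. How should she run the experiment to answer her question?**

She should irradiate mice that have no implants yet and accept losing the baseline. A randomized cohort of the same age, given sham anesthesia, becomes her comparison. Both groups get windows once scalp and weight permit, perhaps a week or two after treatment. After recovery and a week of head-fixation training, they are imaged on the same schedule.

**3. What can she conclude from her existing recordings?**

A decline could be optical, neural, or both. Window damage is sparsely documented and has no established correction factor. She should inspect raw fluorescence and vessel definition, then confirm any deficit with electrophysiology or the reordered experiment.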